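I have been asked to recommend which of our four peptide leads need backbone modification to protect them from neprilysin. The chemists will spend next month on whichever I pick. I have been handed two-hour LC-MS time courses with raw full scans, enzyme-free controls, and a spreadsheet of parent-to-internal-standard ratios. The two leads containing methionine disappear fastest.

Before choosing, I need to know whether those two were actually cut. Oxidation could hide nearly half of an uncleaved lead, and protecting its backbone would not prevent that. I cannot trust the controls to correct this, as the enzyme preparation might contribute. I will extract the full-length ions carrying extra oxygens, spaced 15.999/z apart at charge z, add their areas to each parent's, divide by the internal standard, and normalize to time zero. Only leads whose totals fall while fragments grow go forward for backbone work. I will flag oxidation separately.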